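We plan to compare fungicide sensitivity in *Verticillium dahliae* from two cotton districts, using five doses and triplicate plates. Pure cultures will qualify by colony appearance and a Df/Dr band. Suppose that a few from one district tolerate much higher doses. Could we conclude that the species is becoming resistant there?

Notice that a single marker controls entry to your comparison. When such a marker is shared with an overlooked group, that group's traits get assigned to the target. In the mouse tongue, some dendritic cells carry the macrophage marker CD64, so the effects of losing them can be misattributed to macrophages.

Your tolerant cultures could likewise be another fungus, whose normal sensitivity would pass for emerging resistance.

Df/Dr can give the same 490 bp band from *Gibellulopsis nigrescens*, a lookalike also found on cotton, and from some other *Verticillium* species. Why is unknown, but it leaves your names presumptive. Sequence ITS from tolerant and sensitive cultures alike with ITS1/ITS4, and place the reads in a tree of authenticated *Verticillium* and *Gibellulopsis* references. Exclude *V. longisporum* with A1f/A1r, then compare districts using only confirmed isolates.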